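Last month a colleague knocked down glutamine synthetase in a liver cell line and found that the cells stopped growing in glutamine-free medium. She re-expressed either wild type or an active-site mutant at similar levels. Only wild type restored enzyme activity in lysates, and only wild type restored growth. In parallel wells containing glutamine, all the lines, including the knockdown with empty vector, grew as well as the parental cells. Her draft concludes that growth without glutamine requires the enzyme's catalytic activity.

Her conclusion is sound. The usual reason to hesitate over one failing mutant is that its substitution might also disrupt conformation or binding to another protein. When the phenotype could depend on such an interaction, equal expression is insufficient, and the enzyme should be disabled through independent mechanisms before catalysis is credited.

The wells containing glutamine remove that concern here. Supplying the reaction's product fully restores growth in cells depleted of the enzyme, and in cells carrying the mutant. What those cells lacked was therefore glutamine, which the enzyme provides by catalysis. This evidence does not depend on whether the mutant retains every normal interaction, and a larger panel of variants would not change the interpretation.

She should finish the analysis as planned. She can calculate growth rates for each line in both media, compare wild type with mutant across independent experiments, and show the immunoblot and activity measurements alongside them. The supplemented wells belong in the main figure, and the concluding sentence can stay as written.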